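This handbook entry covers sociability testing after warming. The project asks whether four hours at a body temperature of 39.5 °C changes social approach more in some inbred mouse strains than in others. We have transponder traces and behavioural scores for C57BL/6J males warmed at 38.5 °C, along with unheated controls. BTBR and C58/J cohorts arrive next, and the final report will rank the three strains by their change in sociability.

Find a separate chamber setting for each incoming strain, working upward from about 33.5 °C, before collecting any social scores. Otherwise the ranking may reflect which mice got hottest.

1. Agree the increments and stopping rules with the veterinarian, because they are precautions and have not been validated.
2. Fit two or three pilot mice per strain with transponders, allowing at least three days for recovery.
3. Begin both strains at 33.5 °C. This step matters most. C58/J reaches the target at about that setting, five degrees below what C57BL/6J needs, and goes over 40 °C at 38.5 °C. Its cooler resting temperature gives no warning. BTBR starts low because we do not know its response.
4. Scan every five minutes until temperatures steady, and at least every twenty minutes thereafter, to catch any climb early.
5. Add 0.5–1 °C only after a plateau below target, since a mouse that is still warming may overshoot.
6. Reduce the heat as the hottest mouse nears 40 °C. Remove and cool any animal at 40.5 °C or in distress, to prevent injury.
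7. Adopt the setting when each trace holds 39.5 ± 0.5 °C for the session, because an average can hide an overheated mouse.
8. In all runs, maintain about 30% humidity, which keeps conditions for heat loss consistent. Inject 0.5 ml of saline at hours zero, two and four for hydration, treating controls identically.
9. Cool through 32 °C, 28 °C, 23 °C and room temperature, spending twenty minutes at each, as sudden cooling can cause hypothermia.
10. Test sociability once temperature is at baseline and the post-heating grooming has subsided, since either could distort scores.
11. Report each strain's setting with its traces, so readers can see that exposures matched.

The starting figures rest on one laboratory's subcutaneous measurements in ten-week-old males. Verify them for a different chamber, humidity, age or sex, and do not use them with anaesthesia or contact heating.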